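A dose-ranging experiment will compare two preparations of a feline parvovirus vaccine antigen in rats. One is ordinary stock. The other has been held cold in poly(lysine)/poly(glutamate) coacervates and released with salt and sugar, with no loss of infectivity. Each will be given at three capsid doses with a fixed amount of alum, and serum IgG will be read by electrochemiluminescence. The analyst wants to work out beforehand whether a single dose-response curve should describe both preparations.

Follow the antigen from tube to animal. Let D be the capsid dose, e the fraction of epitopes exposed, and a the fraction adsorbed to alum. As a rough model, write IgG = f(D, e, a), assumed to rise with each input.

Releasing virus leaves the polypeptides in the tube. They may coat dominant epitopes, lowering e, or compete for alum, lowering a. The release solution may also lower a. Infectivity constrains neither quantity, because receptor sites can remain usable and the assay contains no alum.

If either quantity falls, then at equal D, IgG(released) < IgG(free). Expect a lower curve on any reader, and allow no adjuvant bonus for poly(lysine).

Therefore, fit the preparations separately. At each dose, calculate R = exp(mean ln titer for released virus − mean ln titer for free virus), with a confidence interval. Probe e by solution antibody binding at equal capsid concentration. Estimate a as 1 − (supernatant antigen / total antigen) after pelleting, alongside an alum-free blank.

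Evidence for the direction is limited and these mechanisms are unproven, so R must be measured.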